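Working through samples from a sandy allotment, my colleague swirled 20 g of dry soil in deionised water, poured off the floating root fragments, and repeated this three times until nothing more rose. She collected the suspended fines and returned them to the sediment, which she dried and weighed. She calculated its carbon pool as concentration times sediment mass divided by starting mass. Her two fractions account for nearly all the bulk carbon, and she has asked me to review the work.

Her procedure can stand. Repeated rinsing is a concern after separation in sodium iodide or polytungstate, because those liquids load the soil with sodium and subsequent dilution mobilises organic matter. Such pellets are best dried and weighed with their salt. She used only deionised water, so there was no sodium loading and there is no reagent residue to consider. Water alone can extract a little soluble carbon, but her balance shows that little went missing. She should keep her calculation and report the pools as separated by flotation in water.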